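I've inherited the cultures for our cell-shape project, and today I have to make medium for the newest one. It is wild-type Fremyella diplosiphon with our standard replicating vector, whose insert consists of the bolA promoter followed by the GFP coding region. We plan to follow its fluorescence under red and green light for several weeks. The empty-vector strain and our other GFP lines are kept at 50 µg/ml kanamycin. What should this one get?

Is there any reason to depart from 50? There would be if the plasmid made large amounts of a dosage-sensitive protein such as BolA. Strong selection then seems to enrich for extra plasmid copies, and the cells may last only at around a tenth of the normal dose. But this insert borrows just the promoter of bolA. Its product is GFP, which our other lines already tolerate under full selection, and it supplies no extra BolA. I'll make the medium at 50 µg/ml and begin the light treatments as planned.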